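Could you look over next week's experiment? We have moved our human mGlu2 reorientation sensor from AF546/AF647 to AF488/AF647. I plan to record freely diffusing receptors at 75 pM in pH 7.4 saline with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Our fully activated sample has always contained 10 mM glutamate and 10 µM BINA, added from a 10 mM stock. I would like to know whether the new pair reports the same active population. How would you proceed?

Each burst is one receptor's light on top of a steady glow from everything else in the focus. BINA contributes to that glow under 488 nm excitation, and your usual dose could hide bursts beyond recovery.

Use 1 µM BINA for the AF488 samples, adding your usual volume from a 1 mM stock. Leave the buffer and glutamate alone. At saturating glutamate, this dose should give distinct bursts and complete reorientation.

Before using protein, measure blanks with and without BINA at your acquisition power. The effect has only been described qualitatively on one instrument, so its size on yours is unknown. Background should sit far below the reciprocal of your maximum interphoton time, about 6 kHz for 0.16 ms.

Correct each channel as raw counts − background rate × burst duration, using that condition's own rate. Leftover donor background would lower apparent FRET.

Finally, confirm on your AF546 sensor that 1 and 10 µM give matching active fractions. Then compare the pairs by populations, since their raw efficiencies differ, and state both doses.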